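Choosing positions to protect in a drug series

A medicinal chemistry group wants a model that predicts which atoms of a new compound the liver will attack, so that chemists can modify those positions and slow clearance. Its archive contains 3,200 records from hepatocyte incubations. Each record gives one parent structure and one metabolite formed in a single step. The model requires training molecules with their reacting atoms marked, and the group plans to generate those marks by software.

Metabolic records omit co-reactants, so atoms added to a metabolite have no source in the record. A mapper may wrongly supply them from the parent, for example by moving a carbonyl oxygen into a new hydroxyl. A model trained on the invented bond changes learns to protect the wrong positions.

The choice of mapper therefore matters. Use maximum common substructure (MCS) alignment. RXNMapper can lose roughly a fifth of all records from the exact matches relative to MCS, probably through this borrowing, whereas LocalMapper does about as well as MCS. The evidence is narrow, so compare them on hand-labelled records, counting exact, partial and neighbour-only matches separately. Accepting any overlap hides the false labels.

Then convert the alignments into starting sites.

1. Standardise charges and tautomers, compare heavy-atom counts and test whether either structure contains the other.
2. When a larger metabolite contains the parent, mark atoms gaining a neighbour. Carnitine conjugates take the carboxyl carbon. Detect glutathione first and mark the atom receiving sulfur.
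3. When the parent contains a smaller metabolite, mark the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis takes the carbonyl carbon, or the phosphorus or sulfur of an inorganic ester.
4. Class the remainder as complex. Oxidative dehalogenation takes the halogen-bearing carbon. For matching skeletons, mark changes in hydrogen count or charge. Otherwise, loosen the MCS and mark changed environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
5. Add symmetry-equivalent atoms and record the rule used.

Exclude multistep records, simultaneous transformations and chiral inversions. Before training, check n = 1.96²p(1−p)/e² random records, or about 140 for expected accuracy p = 0.9 and margin e = 0.05. Direct further review at complex reactions, where about one label in five may be wrong.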